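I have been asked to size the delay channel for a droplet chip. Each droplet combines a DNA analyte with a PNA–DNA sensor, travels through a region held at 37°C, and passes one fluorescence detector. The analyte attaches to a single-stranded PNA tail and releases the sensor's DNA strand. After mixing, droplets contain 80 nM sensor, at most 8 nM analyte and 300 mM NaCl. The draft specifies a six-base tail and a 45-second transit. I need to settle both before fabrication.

Where did 45 seconds come from? It would suit an all-DNA sensor, for which six toehold bases give roughly the maximum rate, 10⁶ M⁻¹s⁻¹. I can't borrow that figure for stripping DNA off PNA. The droplets would reach the detector largely unreacted, and I might blame the optics.

On PNA, speed is still increasing at ten bases, so I'll specify ten, avoiding purine-rich or self-complementary designs. That only brings me toward 10⁵ M⁻¹s⁻¹.

Transit must cover the time to 90% conversion, 2.3/(kR), where R is the excess sensor concentration. At 80 nM, I get about 5 minutes at best and 16 minutes if k is 3 × 10⁴ M⁻¹s⁻¹. I'll provisionally allow 20 minutes, which may require an incubation chamber. Extra sensor would shorten this but add background.

Those rates may not transfer exactly to our sequence and labels. Before committing to a mask, I'll follow the bulk mixture every 15 seconds for an hour, confirm full conversion with excess analyte, and fit a single exponential. The transit must be at least 2.3 divided by that fitted rate.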